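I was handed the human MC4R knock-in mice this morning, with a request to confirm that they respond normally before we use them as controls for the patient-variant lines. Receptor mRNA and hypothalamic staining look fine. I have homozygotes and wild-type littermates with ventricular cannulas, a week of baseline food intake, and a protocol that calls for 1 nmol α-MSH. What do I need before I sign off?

What worries me is that a weak receptor would pass too. Even with the natural agonist, a nanomole can drive a less sensitive receptor to the full response. I need a dose near the smallest that reliably works in littermates, paired with about five times more of the same peptide as a positive control.

I'll plan on vehicle, 40 pmol and 200 pmol α-MSH, using 2 µL of 20 and 100 pmol/µL. A defect visible at 40 can already vanish at 200. Those amounts rest on little evidence, so I'll check them first in wild types with threefold steps.

I'll inject two hours before darkness, record five-hour intake and divide by each mouse's baseline. Then I'll test the genotype-by-dose interaction, since significance in just one genotype wouldn't establish a difference.

If the knock-ins lag only at the low dose, they are less sensitive. If they fail at both, I'll try melanotan II and check trafficking. If everyone responds maximally, I must go lower before signing anything. I should pull their weight records too.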